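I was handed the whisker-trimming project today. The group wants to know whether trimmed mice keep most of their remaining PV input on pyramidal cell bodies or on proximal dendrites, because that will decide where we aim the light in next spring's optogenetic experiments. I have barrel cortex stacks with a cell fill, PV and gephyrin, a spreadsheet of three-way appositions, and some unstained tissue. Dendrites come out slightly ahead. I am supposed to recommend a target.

That narrow lead could come from requiring gephyrin, which misses perhaps a fifth to a third of somatic PV synapses and only a tenth of dendritic ones. Those estimates are thinly supported, so I need my own. I'll restain and count synapsin-positive PV boutons apposed to GABA-A α1 on the filled cell, regardless of gephyrin. Then I'll measure detection in each compartment against synapses identified by electron microscopy, subtract chance matches found by shifting the receptor channel, and divide by each detection rate. Only then will I choose a target.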